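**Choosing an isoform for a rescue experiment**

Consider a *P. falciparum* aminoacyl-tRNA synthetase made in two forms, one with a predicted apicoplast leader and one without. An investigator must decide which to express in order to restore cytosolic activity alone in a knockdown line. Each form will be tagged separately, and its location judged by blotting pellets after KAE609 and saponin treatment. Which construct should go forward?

The choice depends on emptying the cytosol fully. At 100 nM KAE609, aldolase can vanish while another cytosolic enzyme is only partly released, so a suitable construct could be rejected as partly organellar. In the known example, 1 µM releases the cytosolic isoform completely, whereas its leader-bearing counterpart mostly stays in the pellet.

For each line, expose 1 × 10^7 cells infected with synchronized trophozoites (about 30–34 h) to 0, 100 nM or 1 µM for 2 h in normal-sodium medium. Follow with 0.05% saponin from a validated lot and two PBS washes. Blot for the tag, aldolase and EXP2, including dilutions of the untreated pellet to verify that aldolase is detectable as far down as the tag. EXP2 should remain, and aldolase should disappear only with drug. Persistent aldolase calls for checking stage and saponin before any dose increase.

Compare the isoforms at 1 µM. Retention there suggests an organellar or membrane pool, which imaging must confirm. For the rescue, choose the form that clears at 1 µM, even if it leaves a band at 100 nM.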